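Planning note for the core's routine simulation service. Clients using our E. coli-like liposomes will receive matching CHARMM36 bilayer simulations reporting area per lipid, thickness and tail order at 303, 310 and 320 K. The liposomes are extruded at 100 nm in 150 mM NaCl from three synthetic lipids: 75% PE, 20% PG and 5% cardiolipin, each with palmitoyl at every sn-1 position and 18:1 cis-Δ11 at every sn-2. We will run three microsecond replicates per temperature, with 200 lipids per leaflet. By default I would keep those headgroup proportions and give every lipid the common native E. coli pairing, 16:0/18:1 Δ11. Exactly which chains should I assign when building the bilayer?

Your simulations are meant to match the liposomes, whose chains are fully specified. Native E. coli membranes also contain palmitoleate and cyclopropane chains, but your synthetic mixture does not, so adding them would worsen the match.

What could separate the finished liposomes from their recipe is the preparation. Ordinary hydration and extrusion do not move double bonds or exchange chains, and monounsaturated lipids oxidize slowly. Extrusion does impose curvature, but a bilayer about 4 nm thick on a 50 nm radius is only gently bent, with largely opposing effects in the two leaflets, so a flat patch is reasonable for average area, thickness and order. Sodium screens and associates with PG and cardiolipin, which can affect packing, but that is represented by the usual 150 mM NaCl plus counterions and gives no reason to alter the tails. A PE-rich mixture may be fairly near its melting transition at 303 K, yet substituting lower-melting chains would simply model a different sample.

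The composition also fits your box exactly, with 150 PE, 40 PG and 10 cardiolipin molecules per leaflet. The remaining practical trap is nomenclature: the familiar POPE and POPG residues carry oleate, with its double bond at Δ9, whereas yours is cis-vaccenate, at Δ11.

Go ahead with your default, which carries no appreciable risk of a chain mismatch. Assign palmitoyl (16:0) at sn-1 and cis-vaccenoyl (18:1 cis-Δ11) at sn-2 in every PE and PG, and use that same pairing on both phosphatidyl halves of cardiolipin, giving it two chains of each kind.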